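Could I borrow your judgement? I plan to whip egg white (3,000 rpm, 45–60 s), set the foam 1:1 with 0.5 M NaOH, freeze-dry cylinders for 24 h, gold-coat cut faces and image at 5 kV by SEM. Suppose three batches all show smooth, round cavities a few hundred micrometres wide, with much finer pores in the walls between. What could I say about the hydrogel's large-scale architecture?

The obvious reading is that you have set a foam. Whipping traps air in protein-coated bubbles, the alkali unfolds the proteins and gels the liquid around them, and the bubbles remain as large, round cavities.

What gives me pause is the freeze-drying. Ice crystals push protein aside as they grow and leave holes when they sublime, so even a uniform hydrogel can look like a sponge by SEM. With slow freezing, those holes can reach hundreds of micrometres, which means size alone won't settle it. Could your big cavities be ice casts?

For that, ice would have to produce smooth, rounded voids and a separate, much finer population in the walls between them, in all three batches. But ice usually leaves angular cells, plates or channels, often aligned with the direction of freezing. Smooth spheres are what surface tension makes. You also deliberately put in bubbles, and a few hundred micrometres is just what I'd expect from a minute or so of whipping. If ice made the cavities, we would have to explain where all those bubbles went. The water that freezes is in the gel between the bubbles, so that is where ice should leave its mark, and that is where you see the fine pores. I wouldn't take those as the wet gel's mesh, but your question about the large-scale structure doesn't depend on them.

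Drying may shrink things somewhat, and a cut seldom passes through a bubble's centre, so I'd give the sizes as apparent diameters in the dried material. Neither effect changes what the cavities are.

So the obvious reading holds. You can describe a reproducible, foam-templated macroporous hydrogel, with rounded cavities a few hundred micrometres across, formed by whipped-in air and separated by walls of gelled protein.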